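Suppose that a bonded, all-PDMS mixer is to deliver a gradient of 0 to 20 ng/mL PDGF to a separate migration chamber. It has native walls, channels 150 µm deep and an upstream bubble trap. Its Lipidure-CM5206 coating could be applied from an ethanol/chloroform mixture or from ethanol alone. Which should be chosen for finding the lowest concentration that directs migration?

Bubbles are the usual fear with gradients, but the trap deals with those. The subtler matter is that the two solvents differ in how far they enter the material being coated. Leaving a substrate undisturbed sounds desirable, yet temporary swelling probably lets coating chains slip into a surface and lodge there on drying. The gentler solvent may leave them unanchored.

Ethanol is the gentle option for PDMS. If the mixer consequently takes up PDGF, the cells will see less than the calculated dose and appear less sensitive than they are.

Choose the mixture. With albumin, ethanol-coated walls can adsorb much like bare ones, while walls coated at 0.5 wt% in 1:9 (v/v) ethanol/chloroform adsorb less, even after ethanol washing and heat sterilisation. Dissolve 71 mg in 1 mL ethanol and 9 mL chloroform in a fume hood. Fill and empty the mixer briefly, having checked a spare for distortion, and dry to constant mass. Then sterilise, rinse with buffer and measure PDGF recovery at the outlet.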